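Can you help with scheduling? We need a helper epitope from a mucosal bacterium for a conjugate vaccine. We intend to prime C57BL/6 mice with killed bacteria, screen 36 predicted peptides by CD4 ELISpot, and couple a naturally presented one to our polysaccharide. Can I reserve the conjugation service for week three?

That date assumes that single targets will be visible within a response to an entire organism. They can be missed, probably because the responding cells are distributed over so many alternatives. You could reach week three with nothing to couple, despite owning a peptide that T cells recognise during colonization.

Schedule a screen that immunizes with peptides, then checks processing by recalling the expanded cells with whole killed bacteria. Start with four pools of nine, at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant. Run peptide-only wells beside the bacterial ones, and require both to exceed adjuvant-only mice after background subtraction. Each round needs 12 days plus about 46 hours. Allow three rounds in fresh mice, for pools, subpools of three and single peptides, and reserve conjugation for week seven or later.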